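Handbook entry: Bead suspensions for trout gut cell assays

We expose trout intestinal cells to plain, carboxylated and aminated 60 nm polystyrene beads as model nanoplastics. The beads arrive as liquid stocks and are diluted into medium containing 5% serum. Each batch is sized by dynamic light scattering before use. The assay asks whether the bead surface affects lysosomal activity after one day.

1. Size each stock in water. A polydispersity index (PDI) below about 0.08 means there is little to break up.
2. Split each dilution in medium, vortex one half and sonicate the other. Read both immediately beside a medium blank. This step matters most, because sonication that suits plain and carboxylated beads can aggregate aminated ones, altering the delivered dose.
3. Omit sonication if only that half broadens. If both are poor, examine the medium, concentration and stock. A near-zero zeta potential alone does not make immediate clumping inevitable.
4. Adopt the gentlest treatment that repeatedly gives one main peak near bead size and a PDI around 0.2 or less. Fair comparisons need matching dispersions, even if handling differs.
5. Confirm mostly single beads by electron microscopy, since scattering exaggerates rare clusters.
6. Prepare aminated beads just before dosing and remeasure at the endpoint, because they can cluster gradually.

The supporting evidence is narrow, so repeat step 2 for each new bead or medium.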